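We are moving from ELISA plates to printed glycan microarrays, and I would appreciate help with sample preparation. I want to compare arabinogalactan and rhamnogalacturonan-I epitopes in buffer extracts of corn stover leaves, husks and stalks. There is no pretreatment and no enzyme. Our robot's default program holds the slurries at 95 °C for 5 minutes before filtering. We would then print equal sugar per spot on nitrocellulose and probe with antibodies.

Take the 95 °C hold out of the program. Heating un-pretreated stover in buffer substantially lowers the soluble signals for both glycans in an ELISA loaded by sugar. I would expect it to show on an array as well, although the size of the effect could differ on nitrocellulose. The glycans may be dropping out with heat-precipitated protein, but you need not resolve that to skip a step that has no enzyme to stop.

Running all three tissues through the default program would look like a fair comparison. Yet every spot would come from heated material, and you could not tell a tissue poor in these epitopes from an extract that had lost signal in preparation.

When extraction ends, chill the block and filter or centrifuge in the cold. Set aside a little of each liquid for the sugar assay and freeze the remainder. On printing day, thaw the extracts, adjust them to the same sugar concentration, and print and probe as you intended. Base the leaf, husk and stalk comparison on those unheated extracts.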